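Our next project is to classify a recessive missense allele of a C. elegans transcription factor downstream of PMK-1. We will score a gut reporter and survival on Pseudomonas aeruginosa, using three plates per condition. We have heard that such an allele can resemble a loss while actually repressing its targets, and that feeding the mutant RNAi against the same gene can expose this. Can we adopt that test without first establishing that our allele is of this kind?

Yes, it is a cheap precaution. A reporter can be dim because an activator is missing or because a repressor is present. Both states can be recessive and rescuable, as the repressing allele atf-7 P58S shows. Removing the protein separates them, since only the repressed reporter should recover.

Accordingly, feed mutant and wild-type L4 animals either RNAi or empty-vector bacteria, and score their progeny's fluorescence and survival separately. Recovery implicates the mutant product, even with survival only partly improved. An unchanged result requires verifying the knockdown. Add these plates now, and classify the allele after also comparing it with a null.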